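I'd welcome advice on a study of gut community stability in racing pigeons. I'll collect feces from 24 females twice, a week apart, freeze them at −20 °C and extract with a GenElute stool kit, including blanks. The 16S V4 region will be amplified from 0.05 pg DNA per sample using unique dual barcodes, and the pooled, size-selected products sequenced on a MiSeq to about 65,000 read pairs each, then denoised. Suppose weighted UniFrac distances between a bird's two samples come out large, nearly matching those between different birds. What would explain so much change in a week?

Much of that apparent change would probably be technical noise from using so little template, so you could not infer that the communities are unstable.

A bacterial genome weighs roughly 5 fg, making 0.05 pg about ten genomes, or a few dozen 16S copies. There will be fewer still if some of the DNA comes from the bird or its food. Each PCR therefore starts with a tiny random draw from the community, further distorted by chance in the early cycles and by reagent contaminants. Weighted UniFrac normally tolerates PCR and sequencing noise well, but here even the dominant taxa will fluctuate. Your 65,000 read pairs merely recount those few molecules, and neither denoising nor blanks can recover what was never sampled.

Check whether you meant 0.05 pg, and aim for roughly 1–10 ng per reaction. Amplify several extracts in duplicate with separate barcodes. If the week-apart distances clearly exceed the distances between those duplicates, it becomes worth investigating diet, training or differences between individual droppings.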